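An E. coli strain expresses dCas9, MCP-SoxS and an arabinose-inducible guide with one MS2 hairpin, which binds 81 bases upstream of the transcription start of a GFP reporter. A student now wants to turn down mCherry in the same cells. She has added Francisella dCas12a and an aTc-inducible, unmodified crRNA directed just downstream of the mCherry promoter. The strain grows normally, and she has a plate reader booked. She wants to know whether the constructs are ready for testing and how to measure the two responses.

**Question 1. Does the repressing guide need to be rebuilt first?**

No. Rebuilding is called for when a plain sgRNA and an MS2 scaffold RNA draw on one pool of dCas9. The plain guide appears to capture the protein more effectively, so it can remove much of the activation even without a target. The remedy there is to put the same MS2 scaffold on both guides, since a guide bound downstream of a promoter still represses despite recruiting SoxS.

Here, repression runs through dCas12a. Each Cas protein recognises its own kind of guide, so the crRNA cannot take dCas9 from the activator. She should keep her design. Moving the repressing spacer onto the dCas9 scaffold would only create a shared pool where there was none.

**Question 2. How should she measure the responses?**

1. Grow replicate cultures with no inducer, arabinose alone, aTc alone and both inducers.
2. Include medium blanks and cells without fluorescent proteins.
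3. Read optical density, GFP and mCherry at a comparable growth stage, allowing several doublings for existing mCherry to be diluted.
4. Subtract the blanks, divide fluorescence by optical density, and subtract the corresponding value for the nonfluorescent cells.
5. Calculate fold activation as GFP with arabinose divided by GFP without it, at each aTc level.
6. Calculate fold repression as mCherry without aTc divided by mCherry with it, at each arabinose level.

**Question 3. How should she interpret the results?**

She can read them in the usual way, with GFP reporting activation and mCherry reporting repression. Each response should be about the same whether or not the other guide is induced. Reports on guide interference differ between labs, so she should confirm this in her strain, including a routine control whose crRNA has no binding site. If both signals fall together, she should look at growth and expression burden. Changing the guide scaffold would not address either.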